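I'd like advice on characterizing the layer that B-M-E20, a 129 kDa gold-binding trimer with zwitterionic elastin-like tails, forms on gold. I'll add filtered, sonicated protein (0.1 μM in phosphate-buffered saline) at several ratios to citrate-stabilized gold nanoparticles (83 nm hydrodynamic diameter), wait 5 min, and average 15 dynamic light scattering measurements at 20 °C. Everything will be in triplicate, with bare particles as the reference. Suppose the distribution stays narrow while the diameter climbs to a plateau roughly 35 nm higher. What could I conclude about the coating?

The ingredient I would think about first is the saline, because it screens citrate's charge and can aggregate gold before protein covers it. Small clusters could mimic a thick coat. However, salt aggregation or protein bridging would usually broaden the distribution and be worst at partial coverage. A narrow distribution rising to a stable plateau argues against both. Keep your bare reference in low salt so that it stays dispersed.

Filtration and tube walls can remove some protein at 0.1 μM, but that would mainly shift the ratio needed for saturation, leaving the plateau height unchanged. Free trimers scatter far too weakly beside gold of this size to distort the reading.

You could reasonably conclude that the protein forms a saturating coat with a hydrodynamic thickness of about 17–18 nm, half the diameter increase, while the particles remain dispersed. If each tail has about 100 residues, its fully stretched length is roughly 36 nm, so that thickness is compatible with a single layer of anchored trimers with fairly extended, hydrated tails. The thickness includes associated water, and the measurement alone does not establish orientation, packing density or antifouling performance.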